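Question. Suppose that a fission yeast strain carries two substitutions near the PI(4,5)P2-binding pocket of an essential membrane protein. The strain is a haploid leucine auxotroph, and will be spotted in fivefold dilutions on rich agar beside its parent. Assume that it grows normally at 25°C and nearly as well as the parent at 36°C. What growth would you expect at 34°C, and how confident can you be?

Model answer. Estimating the middle of a range from its ends assumes that the variable pushes in only one direction. Temperature, however, acts on the whole cell as well as on the altered protein. When a stress both weakens a component and supplies something that supports it, the balance can be worst at a moderate dose, where there is already damage but still little help.

Here warmth may destabilise the protein, while also raising the level of the lipid that it binds. Extra lipid might sustain it at 36°C and fall short at 34°C. The tempting prediction of nearly normal growth would then overstate its function, and a useful conditional allele would be classed as harmless.

Temperature sensitivity need not increase steadily with heat. In budding yeast, some mutants altered near the predicted lipid pocket of the scaffold Boi1 fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2. For fission yeast this is only grounds for suspicion, so growth at 34°C remains unknown. To settle it, spot both strains at 25, 30, 34 and 36°C in incubators checked with a thermometer, and repeat any reversal. Until then, report "grows at 25°C and 36°C; intermediate temperatures untested". Any screen for similar alleles should include an intermediate plate from the first round.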